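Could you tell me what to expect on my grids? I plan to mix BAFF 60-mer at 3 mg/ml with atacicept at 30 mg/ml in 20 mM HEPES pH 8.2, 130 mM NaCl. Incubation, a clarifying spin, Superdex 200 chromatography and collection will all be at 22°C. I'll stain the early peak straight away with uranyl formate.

People often fear a background crowded with spare receptor, but your column separates that out.

You do discard whatever sediments, and such a step can strip out the target if it has become insoluble. For this complex, that happens on ice: nearly all of it precipitates, and the pellet must be redissolved at room temperature before chromatography.

Your sample stays at 22°C, where the mixture is soluble, so loading the supernatant is right. Expect an early complex peak followed by plenty of free receptor. Dilute the early fractions to about 20 µg/ml and stain as planned. You should see coated particles roughly 340 Å across, compared with 220 Å for bare BAFF.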